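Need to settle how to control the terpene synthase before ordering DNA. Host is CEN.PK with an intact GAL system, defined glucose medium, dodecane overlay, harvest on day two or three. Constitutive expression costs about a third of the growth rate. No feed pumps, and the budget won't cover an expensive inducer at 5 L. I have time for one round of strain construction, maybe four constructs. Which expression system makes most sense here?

I'd put the synthase under the GAL1 promoter and delete GAL80. Glucose still represses the promoter during growth, but without Gal80 it switches on as the glucose runs out, so you need no galactose or feed. The cells then make terpene while consuming their ethanol. Integrating the cassette in place of GAL80 does both jobs in one transformation.

I'd order these four constructs, with the same codon-optimised synthase and terminator:

1. The GAL1 promoter cassette replacing GAL80 is your main candidate.
2. The GAL2 promoter at the same site gives you a second strong option with somewhat different regulation.
3. The bidirectional GAL1/GAL10 promoter at GAL80, driving the synthase and truncated HMG1, tests whether precursor supply is limiting. If your host already has a boosted mevalonate pathway, use the second position for another synthase copy.
4. The SSA1 promoter at a neutral site, with GAL80 intact, is your fallback if the gal80 strains leak enough to slow growth. Its expression rises as glucose runs out and builds through day two. It also responds to stress and may be less useful with your synthase, so check both early growth and titre. I'd choose it over ADH2, which is strong in cells grown on ethanol but can stay weak after a glucose batch in minimal medium.

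Start at an OD600 of about 0.1 in 2% glucose at 30 °C, with 10% dodecane by volume. Glucose should run out at roughly 16 to 24 hours, which you can check with test strips. Buffer at pH 5.5 to 6, for example with 100 mM MES in flasks or cheaper phthalate or succinate at scale, because ammonium medium acidifies enough to stall the ethanol phase. Aerate well too, since growth on ethanol needs oxygen.

Compare three verified clones of each in baffled flasks alongside your constitutive strain, measuring early growth rate and titre at 24, 48 and 72 hours. If production stops early because the ethanol is gone, try 3 to 4% glucose and harvest on day three.

Use 4% glucose in transformation plates and precultures, and transfer before it runs out. Overgrown seed cultures induce themselves, which selects for non-producers before you reach 5 L.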